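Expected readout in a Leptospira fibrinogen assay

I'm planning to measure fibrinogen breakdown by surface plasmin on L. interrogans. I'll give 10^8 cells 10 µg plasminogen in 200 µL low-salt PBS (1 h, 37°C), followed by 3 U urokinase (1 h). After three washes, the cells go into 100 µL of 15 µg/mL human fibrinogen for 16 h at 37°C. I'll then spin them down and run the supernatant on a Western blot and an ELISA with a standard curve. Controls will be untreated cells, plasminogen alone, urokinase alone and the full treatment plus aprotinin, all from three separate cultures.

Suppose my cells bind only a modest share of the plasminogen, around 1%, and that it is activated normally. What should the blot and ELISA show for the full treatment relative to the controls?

A bound share of 1% is 100 ng, or roughly 1 pmol of plasmin, which meets 1.5 µg, or roughly 4 pmol, of fibrinogen. Each enzyme therefore has only about four molecules to digest. The leptospires may deteriorate overnight in buffer, and plasmin gradually loses activity, but it needs no living cell and faces no antiplasmin. The first few hours should suffice.

Free plasmin could accompany the cells through the washes. However, leaving roughly 5% of the liquid at each of four removals carries over less than 0.1 ng, against 100 ng bound. Enzyme that detaches later was still delivered by the bacteria.

The cleaved fibrinogen stays in the supernatant, where a polyclonal antibody may still recognise it. This could considerably shrink the ELISA difference, but cannot hide the size changes on the blot.

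The full treatment should therefore show extensive, probably near-complete loss of intact fibrinogen, with the Aα chain most susceptible and smaller products such as fragments D and E appearing. The ELISA should read lower, markedly so if it requires intact fibrinogen and perhaps only slightly if it detects fragments well. Untreated, plasminogen-only and urokinase-only samples should remain largely intact, and aprotinin should largely prevent the breakdown.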